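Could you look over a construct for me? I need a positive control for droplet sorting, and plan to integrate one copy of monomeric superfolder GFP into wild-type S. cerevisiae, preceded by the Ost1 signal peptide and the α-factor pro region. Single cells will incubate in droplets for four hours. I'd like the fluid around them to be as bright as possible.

Attach GFP straight to Ost1, as including the pro region will cost you secretion. That region mostly assists entry into the endoplasmic reticulum, which Ost1 accomplishes alone, probably by acting during translation. Build single-copy versions with your hybrid and the whole α-factor leader too, since experience differs among laboratories, and compare band strength and size on immunoblots of pellets and supernatants. Image the cells, and delete Vps10 domain 1 if the vacuoles light up. Set your gates with the direct fusion, switching only if a rival releases more properly cleaved GFP.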